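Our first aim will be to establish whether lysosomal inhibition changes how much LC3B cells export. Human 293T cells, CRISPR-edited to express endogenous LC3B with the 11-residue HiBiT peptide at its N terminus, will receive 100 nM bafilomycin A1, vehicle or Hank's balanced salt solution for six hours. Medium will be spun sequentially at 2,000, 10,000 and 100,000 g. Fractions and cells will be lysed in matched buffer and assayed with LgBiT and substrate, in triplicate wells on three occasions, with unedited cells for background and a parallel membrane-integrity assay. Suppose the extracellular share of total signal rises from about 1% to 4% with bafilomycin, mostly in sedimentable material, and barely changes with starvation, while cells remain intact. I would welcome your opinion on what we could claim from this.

HiBiT complements LgBiT to give light in proportion to the amount of tag. At the N terminus it survives LC3B's C-terminal processing and lipidation, so the assay counts both LC3B-I and LC3B-II at endogenous expression. Lysis exposes tag enclosed in membranes, while the spins separate cells and debris, larger particles and small particles from soluble protein.

Bafilomycin makes LC3B accumulate, which could raise the amount outside simply because cells contain more. Expressing release as a share of total signal allows for that, since proportional release would remain near 1%. Leakage from damaged cells is the other natural explanation, but preserved membrane integrity and the mostly sedimentable signal both argue against it. Detached cells would collect at 2,000 g, so report that pellet separately and base the export figure on the later fractions.

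With the increase in those fractions, you could claim that six hours of bafilomycin raises the extracellular share of LC3B about fourfold, mainly in particle-associated form and without detectable loss of cell integrity. Starvation does not produce a comparable shift under these conditions. Treat the three occasions as your replicates, and show absolute signals alongside percentages.

This would meet your first aim and fit a model in which LC3B-containing material is diverted outward when lysosomal acidification is blocked. Describe the material as sedimentable for now, with protease protection as the natural next experiment to establish whether it lies inside vesicles.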